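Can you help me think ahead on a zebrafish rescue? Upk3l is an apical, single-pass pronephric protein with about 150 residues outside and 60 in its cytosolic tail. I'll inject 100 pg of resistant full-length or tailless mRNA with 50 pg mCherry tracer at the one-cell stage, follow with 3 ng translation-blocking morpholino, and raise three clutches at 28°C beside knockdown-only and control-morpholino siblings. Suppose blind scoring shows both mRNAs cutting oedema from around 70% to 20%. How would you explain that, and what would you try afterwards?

Rescue by resistant full-length mRNA suggests that most of the oedema comes from losing Upk3l. A truncation can misfold or miss the surface, but that would weaken rescue. Yours rescues equally well, so enough functional protein evidently gets where it is needed. The activity probably lies in the extracellular and transmembrane regions, perhaps through a partner that handles any cytosolic signalling.

Next, I would titrate both mRNAs downwards to see whether the tail improves efficiency, check pronephric dextran clearance, and test extracellular deletions and a transmembrane swap, confirming apical localisation for any that fail. Your result would mean that the tail is dispensable for preventing oedema at this expression level.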